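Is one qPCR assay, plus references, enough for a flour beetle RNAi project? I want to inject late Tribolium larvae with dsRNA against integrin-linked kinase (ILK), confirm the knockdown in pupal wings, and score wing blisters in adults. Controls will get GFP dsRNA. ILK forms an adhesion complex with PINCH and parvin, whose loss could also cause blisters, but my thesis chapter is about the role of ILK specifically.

Add PINCH and parvin. If either goes down along with ILK, your single assay will look just as convincing while the blisters have more than one candidate cause.

This happens in Drosophila larval motor neurons, where knocking down Rbp lowers cac and Rim mRNA, leaves about half the unc-13 mRNA, and leaves only about a third of the Unc-13A at active zones. My own hunch is that those components are regulated and assembled together, although the RNAi lines themselves could be responsible. I wouldn't bet either way on a beetle wing.

Run ILK, both partners and an unrelated gene on wings from both injection groups, correcting for primer efficiency and using two stable references. Collect enough independent pools to resolve a 30–50% reduction, and inject PINCH dsRNA as a benchmark. Accept a transcript as intact only when its confidence interval excludes an important loss, and stain before saying so of the protein.

Build the chapter around ILK if both partners hold. If either drops, present the blisters as the phenotype of a combined depletion.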